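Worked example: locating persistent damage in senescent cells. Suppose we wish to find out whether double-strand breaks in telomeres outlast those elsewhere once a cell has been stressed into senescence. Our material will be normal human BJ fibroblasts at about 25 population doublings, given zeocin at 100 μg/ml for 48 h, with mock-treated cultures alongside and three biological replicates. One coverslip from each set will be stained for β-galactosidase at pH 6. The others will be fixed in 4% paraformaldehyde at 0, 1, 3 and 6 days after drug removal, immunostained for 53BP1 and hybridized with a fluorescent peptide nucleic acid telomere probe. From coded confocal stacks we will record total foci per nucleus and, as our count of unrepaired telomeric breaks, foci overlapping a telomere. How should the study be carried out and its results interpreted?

Proceed as planned, confirming senescence by β-galactosidase staining and comparing both classes of foci with mock cultures and chance overlap. If telomeric foci per nucleus hold steady while the others decline, conclude that telomeric damage persists longer. A rising telomeric percentage alone could simply reflect slower clearance, so report absolute counts too.

Critically short or uncapped ends also attract 53BP1, but they should contribute little here. BJ cells at 25 doublings are far from replicative senescence, and zeocin quickly stops the divisions that would erode their telomeres. The mock cultures measure any existing background. A lasting excess after this DNA-breaking drug is therefore reasonably read as unrepaired breaks in or beside telomeres.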